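How can a cell lose part of its shipping machinery and still ship on time? Without the sorting factor AP-1, fluorescent cargo leaves the Golgi, the cell's dispatch centre, at about normal speed. It escapes in apparently unsorted tubules that depend on microtubules. Disrupt the microtubules too, and the delay appears.

A measurement of the outcome alone can't tell a useless part from one that has a stand-in.

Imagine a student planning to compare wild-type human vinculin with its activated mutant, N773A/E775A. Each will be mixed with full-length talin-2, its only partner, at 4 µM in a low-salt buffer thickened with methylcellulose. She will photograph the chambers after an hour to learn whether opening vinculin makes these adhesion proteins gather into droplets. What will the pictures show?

She too is removing one part and recording only the outcome. Vinculin folds shut through two contacts between its head and tail. The one she mutates is her AP-1, and the untouched one is her escape route, keeping things as they were. Both chambers should be essentially empty of droplets. She might report that opening vinculin makes no difference, without ever having opened it far enough.

In the Golgi, the second intervention exposes a defect. Here it belongs in the recipe itself. When nothing else activates talin-2, condensation requires full-length vinculin with both contacts disrupted, by N773A/E775A in the head together with K944Q, R945Q and K1061Q in the tail. Using just vinculin's talin-binding domain fails too, probably because binding alone builds no network. She should add the fivefold mutant to her comparison, use 50 mM KCl and 0.25% methylcellulose, and test 1 to 6 µM of each protein.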